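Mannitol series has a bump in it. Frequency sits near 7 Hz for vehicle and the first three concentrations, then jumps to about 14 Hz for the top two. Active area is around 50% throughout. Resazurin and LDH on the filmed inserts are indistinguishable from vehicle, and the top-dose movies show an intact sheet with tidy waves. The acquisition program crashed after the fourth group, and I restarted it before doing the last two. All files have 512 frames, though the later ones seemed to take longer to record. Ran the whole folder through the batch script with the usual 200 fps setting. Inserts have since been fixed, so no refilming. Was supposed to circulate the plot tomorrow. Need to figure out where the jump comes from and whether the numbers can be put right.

My best bet is that the restart reset acquisition to 100 fps. Analysing at 200 fps would turn 7 Hz into 14 Hz, and it explains the longer recordings. A real doubling exactly at the restart is much less likely.

1. I'll check the actual frame rate in the original metadata or acquisition log on both sides of the crash. The 512 frames should span 2.56 seconds at 200 fps and 5.12 at 100. Frame timestamps are best, since a longer exposure can slow the camera despite the requested setting.

2. If the rate changed, I'll rerun those files at their true rate. Corrected frequency is reported frequency times true fps divided by 200, but rerunning also corrects the frequency filters and active area.

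3. If both sets really are 200 fps, I'll count beats on kymographs and look for a 7 Hz spectral peak, in case the script picked the second harmonic.

4. If no timing survives, I'll restart the program to see its default and compare file save intervals. That is only supporting evidence, so any correction stays provisional until I repeat vehicle and the top doses on fresh inserts.

Tomorrow I can circulate the corrected plot with a note if the rate is confirmed, or otherwise mark the top two groups as unverified. From now on, the script should read each file's frame rate.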